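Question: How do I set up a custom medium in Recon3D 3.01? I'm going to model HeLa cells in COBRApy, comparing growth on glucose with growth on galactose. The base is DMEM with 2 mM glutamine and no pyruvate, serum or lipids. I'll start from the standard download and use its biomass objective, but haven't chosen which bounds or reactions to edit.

Best answer: You're asking the model to live on your recipe alone, so every biomass ingredient needs a path back to that recipe. Where a model uses a catch-all name for a class of compounds, making members of the class isn't enough. The solver treats the catch-all as a separate substance, and a stray source can disguise the lack of a conversion.

Your catch-alls are Rtotal, Rtotal2 and Rtotal3, the acyl groups in biomass phospholipids. Version 3.01 can't synthesise them, and gets them from a default triglyceride sink. Close it and both sugars give zero growth. Leave it open and the cells can burn imaginary fat, which undermines a comparison of carbon sources.

You need to edit both bounds and reactions. Shut the sinks and demands, permit uptake of only your ingredients and oxygen, and keep default secretion. Next, create a reversible cytosolic reaction that consumes one each of stearoyl-CoA, palmitoyl-CoA, oleoyl-CoA and octadecadienoyl-CoA and gives four Rtotal-CoA. Add reversible one-to-one conversions from that to Rtotal2-CoA and Rtotal3-CoA.

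Try a temporary demand on each donor, watching the last one's isomer, because human cells don't make linoleate. Before comparing sugars, make sure that the patched model grows, and that it can't produce ATP or carbon with every uptake set to zero.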